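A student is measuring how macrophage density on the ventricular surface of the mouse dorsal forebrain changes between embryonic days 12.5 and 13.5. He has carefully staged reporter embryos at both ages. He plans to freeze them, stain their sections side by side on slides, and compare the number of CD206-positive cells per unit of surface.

Ventricular surface macrophages adhere to an open face, with no surrounding tissue to keep them there.

**1. What does this mean for his plan?**

The slide retains the section while these cells slip off and gather on the glass. Both densities will be underestimated, and identical handling does not guarantee equal losses.

**2. Could he stain floating sections and scale up the counts?**

No. Uncovered tissue keeps its cells in some places and loses nearly all in others, so there is no common scaling factor.

**3. What should he do, and how can he verify it?**

He should cast each brain in agarose with the ventricles intact and prepare vibratome slices around 500 µm thick. The decisive move is to coat each slice promptly with additional agarose, set under a coverslip that is then removed. He can now label CD206 and ZO-1 through the coating and count attached cells per area in uniformly labeled confocal planes away from the cuts. Because the approach is only lightly tested, he should confirm that reporter cells stay put during staining.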